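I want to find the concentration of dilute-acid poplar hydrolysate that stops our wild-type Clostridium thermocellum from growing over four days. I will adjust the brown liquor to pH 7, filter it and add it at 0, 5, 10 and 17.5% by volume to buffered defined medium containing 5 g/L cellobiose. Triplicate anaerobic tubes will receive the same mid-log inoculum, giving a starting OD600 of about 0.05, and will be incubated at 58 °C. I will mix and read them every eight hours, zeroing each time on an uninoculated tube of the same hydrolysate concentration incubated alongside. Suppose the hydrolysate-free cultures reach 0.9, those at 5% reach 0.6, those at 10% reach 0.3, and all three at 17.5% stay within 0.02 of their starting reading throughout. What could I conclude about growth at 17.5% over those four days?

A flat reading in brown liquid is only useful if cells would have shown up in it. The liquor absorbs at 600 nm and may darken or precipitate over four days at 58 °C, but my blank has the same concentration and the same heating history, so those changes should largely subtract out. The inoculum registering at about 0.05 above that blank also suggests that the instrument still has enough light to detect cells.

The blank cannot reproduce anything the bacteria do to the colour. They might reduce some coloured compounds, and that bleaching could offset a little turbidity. How much would it need to offset to change my answer? Two doublings from 0.05 add only 0.15, and a dark medium could have that much absorbance to lose. Visible growth at 5% and 10% is no reassurance, since those cultures have less colour and may simply outgrow the loss. Replicates would share the bias, and fading caused by cells could keep roughly in step with their growth.

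The figures cannot tell me whether this happens. Limited experimental evidence indicates that this organism can turn poplar hydrolysate medium paler, although by how much is uncertain, and that does not prove that my cultures would have grown.

The flat trace would thus leave growth at 17.5% undecided, and I could not name it as the stopping concentration. At each time point I will spin down a sample from each culture and use its own supernatant as the blank, which will reveal any fading when compared with the uninoculated medium. For borderline tubes, I will compare washed-pellet protein at the start and on day four, and let the change in biomass decide.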